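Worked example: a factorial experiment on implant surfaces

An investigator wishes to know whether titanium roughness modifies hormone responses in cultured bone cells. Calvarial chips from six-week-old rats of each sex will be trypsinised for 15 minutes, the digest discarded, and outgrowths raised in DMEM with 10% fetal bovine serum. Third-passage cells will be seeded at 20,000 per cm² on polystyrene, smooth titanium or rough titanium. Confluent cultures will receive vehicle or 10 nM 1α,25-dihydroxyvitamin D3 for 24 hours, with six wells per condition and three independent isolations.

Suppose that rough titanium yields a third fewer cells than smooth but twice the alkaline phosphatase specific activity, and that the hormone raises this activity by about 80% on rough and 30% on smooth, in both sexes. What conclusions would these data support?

I start with what is measured: substrate hydrolysis by alkaline phosphatase, divided by protein. Could the denominator produce the pattern? With a third fewer cells and unchanged enzyme per cell, activity and protein would fall together, leaving specific activity about the same. A spurious doubling would require protein per cell to halve. Extra serum or matrix protein retained on the rough surface would push the ratio down, and any fixed recovery bias would cancel when I compare hormone with vehicle on the same surface.

Next I ask which cells supply the enzyme. Calvarial outgrowths contain osteoblast-lineage cells at various stages, along with some fibroblasts, so roughness might favour a more mature subset. Simply losing a third of the cells, all enzyme-negative, would give only about a 1.5-fold rise and would leave the percentage hormone response unchanged. Selection or local density could contribute, but all surfaces receive the same starting population, so these would be routes by which the surface acts.

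What would I see if roughness did not modify the response? Setting smooth titanium with vehicle at 1, the hormone gives 1.3. Rough titanium starts at 2, so I would expect 2.3 if the effects added, or 2.6 if they multiplied. The supposed value is 3.6, well beyond either, so the interaction is not merely a consequence of the higher baseline.

Provided this holds across the three isolations, I would conclude that rough titanium yields fewer cells with a more differentiated osteoblastic phenotype, as judged by this early marker, and enhances their alkaline phosphatase response to 1α,25-dihydroxyvitamin D3. The pattern occurs in both sexes, with no indication of a sex difference at this dose and time. The data do not tell me whether the lower cell number reflects attachment, proliferation or survival, or whether mineralisation and implant integration would improve.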